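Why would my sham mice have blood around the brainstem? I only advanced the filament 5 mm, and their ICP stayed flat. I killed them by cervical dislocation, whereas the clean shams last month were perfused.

The cervical dislocation is almost certainly the cause. It tears the vertebral vessels and nearby veins at the junction of skull and neck, and blood tracks into the cisterna magna and around the brainstem. Without perfusion, full surface vessels make it look worse. A flat ICP argues strongly against a bleed during surgery, and 5 mm from the carotid bifurcation should be well short of perforation depth in an adult mouse.

The pattern of blood will help you check:

- Dislocation leaves fresh blood that is heaviest around the medulla and upper cord, often with bleeding in the neck muscles, while the circle of Willis stays fairly clean. Much of it usually rinses off with saline.
- Your ICP probe is the next candidate, particularly if it sits in the cisterna magna, though last month's clean shams argue against this if they had one too. Look for clot centered on the entry site, and place it more shallowly or epidurally if so.
- Accidental perforation is unlikely, and would leave adherent clot along the arteries on the operated side. It would also mean the probe missed the rise, so check that the trace shows pulse and breathing waves and responds to brief, gentle abdominal pressure.

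For the next batch, go back to deep anesthesia and transcardial perfusion, with about 20 mL of cold PBS at 5 to 10 mL per minute, and do the same in every group. If you need unperfused tissue, use an anesthetic overdose and confirm death by exsanguination, as your protocol allows. Decapitation can also put blood around the brainstem. If you want proof, examine a couple of unoperated mice already due to be culled by dislocation. Should perfused shams still show blood, revisit the probe and filament depth.

I wouldn't count these as failed shams. Their in-life data stand, but leave them out of blood grading and any brainstem, CSF or hemoglobin assays, and avoid comparing their tissue directly with perfused brains.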